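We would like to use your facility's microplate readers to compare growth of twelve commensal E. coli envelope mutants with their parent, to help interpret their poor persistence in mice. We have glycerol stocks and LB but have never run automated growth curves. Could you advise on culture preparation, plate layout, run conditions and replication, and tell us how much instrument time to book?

Please book three 24-hour runs on separate days, plus one overnight pilot, allowing about 30 minutes extra each for setup. All thirteen strains fit on one 96-well plate.

1. Streak the stocks onto LB agar two days before the first run. For each run, grow a separate colony of each strain in 3 mL LB for 16 to 18 hours, shaking at 37°C. Keep to one LB recipe, since envelope mutants can be sensitive to salt concentration.

2. Measure the overnight cultures and dilute each to an OD600 of 0.01 in fresh LB. Note any clumping, which makes optical density unreliable.

3. Use a clear, flat-bottomed, lidded plate with 150 µL per well. Fill the outer wells with sterile medium to limit evaporation effects. The inner 60 take four wells per mutant, eight of the parent and four blanks. Scatter the replicates and change positions between runs.

4. Preheat to 37°C and read OD600 every ten minutes, with orbital shaking between reads. If the reader allows, set the top one or two degrees warmer to prevent condensation. Use the pilot to check for fogging and settling.

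5. Subtract blanks and extract lag time, maximum growth rate from log-transformed readings, and final density. Average the wells within each run, giving three biological replicates. Inspect the curves too, since a late fall can indicate lysis.

Envelope changes can alter cell shape and light scattering, so confirm interesting differences by microscopy and colony counts. For strains that clump badly, shaken flasks are a better choice.

A mutant that grows poorly in LB may persist poorly through a general fitness defect, but normal growth does not establish fitness in the gut. The most useful follow-ups are LB with bile salts, starting with a range of about 0.1 to 1%, and minimal medium. Consider 38 and 39°C too, since healthy mice approach 38°C nightly and a 37°C run could miss a heat-sensitive mutant. Verify central and outer well temperatures with a calibrated probe, and look for growth rate falling relative to the parent's. Allow three more runs per condition. If instrument time is tight, 16-hour overnight slots usually suffice for LB.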